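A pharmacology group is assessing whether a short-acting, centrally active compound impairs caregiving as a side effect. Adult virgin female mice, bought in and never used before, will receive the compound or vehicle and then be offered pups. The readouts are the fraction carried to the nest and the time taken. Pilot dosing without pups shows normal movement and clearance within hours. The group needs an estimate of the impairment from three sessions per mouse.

Write performance as starting level + learning − drug effect. Baseline subtraction assumes that measuring leaves the last term intact. Yet one untreated pup encounter may establish parenting that resists suppression, driving that term towards zero. Treatment must therefore accompany the first encounter, giving drug, vehicle, drug in pup-naive females. Controls receive vehicle on the same schedule. Expect the deficit mainly in session three, and remove learning by calculating (session two − session three) minus the control mean of that difference. This reasoning rests on thin evidence from one stimulated circuit, so pilot both orders for your compound.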